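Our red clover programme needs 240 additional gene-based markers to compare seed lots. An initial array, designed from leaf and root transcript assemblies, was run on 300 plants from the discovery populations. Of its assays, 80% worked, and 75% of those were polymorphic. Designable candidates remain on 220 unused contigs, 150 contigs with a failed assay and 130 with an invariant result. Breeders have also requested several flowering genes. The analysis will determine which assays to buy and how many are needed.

Selection will depend chiefly on how each contig behaved before. An invariant result suggests that erroneous reads or a rare haplotype misled the prediction, and neighbouring candidates may share that weakness. A failed assay more likely reflects an obstacle beneath its own oligos. Sorting by design score alone would miss this distinction.

1. We will verify the earlier calls as failed, monomorphic, polymorphic or probably paralogous, setting aside contigs with observed heterozygosity above about 0.9.
2. We will calculate baseline yield as assay success times the polymorphic fraction, giving 0.80 × 0.75 = 0.60. Comparable unused and failed contigs will be assigned this yield. Monomorphic contigs will be assigned about two-thirds of it, or 0.40.
3. We will take the 220 unused and 150 failed contigs as one top tier, placing new oligos clear of the failed sites. These 370 assays should supply about 222 markers.
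4. Only the shortfall will come from monomorphic contigs, however well they score. The remaining 18 markers require about 18/0.40 = 45 assays, bringing the order to 415 before any safety margin.
5. Where there is a choice of sites, we will favour those with at least three minor-allele reads, preferably from separate plants. This untested precaution will tilt the panel towards common alleles.
6. The flowering genes will face identical criteria, with particular care over variants seen only in one family's library.
7. Once the array has run, we will report both component rates by contig history, with binomial confidence intervals, and rerank the categories by their product.

The weights are provisional, since support for them is sparse and may not transfer to clover. In particular, dense polymorphism in this outcrossing plant could disrupt a second assay on the same contig. If retried failures show clearly lower assay success than unused contigs, we will reduce their priority in future orders.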